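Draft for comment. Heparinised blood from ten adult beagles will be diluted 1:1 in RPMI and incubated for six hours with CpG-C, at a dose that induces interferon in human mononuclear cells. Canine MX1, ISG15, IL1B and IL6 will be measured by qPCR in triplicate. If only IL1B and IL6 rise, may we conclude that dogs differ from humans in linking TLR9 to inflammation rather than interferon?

Comments. Along with the species, this comparison changes the sample, from purified cells to a complete fluid. Because a reagent's surroundings can alter which response it evokes, a difference in preparation can pass for a difference in biology. You could overstate the gap between dogs and people.

Human blood itself can give your supposed result. After six hours in acid-citrate-dextrose blood, the oligonucleotides CpG-C and ORN-8L can induce chiefly IL-1/NF-κB genes without interferon, whereas the small molecules R837 and R848 induce interferon signatures. Reports are inconsistent and the cause is unresolved, so whether heparinised dog blood behaves likewise needs checking.

1. Titrate CpG-C in blood and mononuclear cells from the same dogs, with human samples treated identically.
2. Include R848 and species-matched IFN-α controls.
3. Exclude endotoxin, and score the two gene pairs separately against unstimulated wells.
4. If the blood controls work and CpG-C induces interferon only in isolated cells, suspect the matrix.
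5. Claim a species difference in the response only if it persists between matching preparations.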